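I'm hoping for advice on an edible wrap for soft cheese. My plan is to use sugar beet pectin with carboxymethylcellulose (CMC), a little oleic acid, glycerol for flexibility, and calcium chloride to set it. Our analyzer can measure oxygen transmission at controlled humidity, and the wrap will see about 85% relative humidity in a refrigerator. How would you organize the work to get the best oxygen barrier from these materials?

I would test the choice of calcium salt before spending time on the dose, because a chloride-only screen cannot tell you whether another salt would do better.

For one citrus pectin at 25 °C and zero humidity, calcium propionate or acetate lets less oxygen through than an equal molar amount of chloride. Their higher casting pH is a plausible reason, though an unproven one. Even for dry films, outcomes vary from lab to lab. Beet pectin, glycerol and cold, damp storage all lie outside the known range, so let measurements under your own conditions make the choice.

1. Begin with the citrus proportions of 3.0 g pectin, 0.90 g CMC and 0.30 g oleic acid in 75 mL water. Include your intended glycerol, identically in every batch.
2. Weigh out 1.9 mmol calcium per batch. That means 354 mg anhydrous propionate for the candidate and 279 mg chloride dihydrate for the reference. Acetate monohydrate, at 335 mg, is the second choice of candidate. Avoid going higher, since films can crack.
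3. Take up each salt in 25 mL water and pour it into the blend at 75 °C under strong stirring. Mix for half an hour, then cool. Allow for a thicker solution with propionate.
4. Spread with the blade set to 1.2 mm, and dry at 40 °C for 18 hours. Prepare a minimum of four independent films of each kind.
5. Equilibrate and test them at refrigerator temperature and 85% humidity. A dry test would not tell you how they behave on cheese.
6. Calculate permeance times thickness for every film.

Use propionate if its values fall below the reference by more than the film-to-film variation. If they don't, inspect for holes and cracks, check the seals, and confirm that the analyzer is within range. With those cleared, go ahead with chloride.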